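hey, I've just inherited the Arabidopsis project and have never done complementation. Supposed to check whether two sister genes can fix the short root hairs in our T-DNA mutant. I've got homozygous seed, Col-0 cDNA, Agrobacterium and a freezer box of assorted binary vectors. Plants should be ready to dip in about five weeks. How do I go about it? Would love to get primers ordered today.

I'd express each sister's coding sequence from the promoter of the mutated gene, which tests whether the proteins can do its job in the right cells. Add the gene's own coding sequence as a positive control, plus an empty vector. The root hair promoter EXPA7 is a good alternative, and UBQ10 or 35S is quickest if already in your box, though overexpression makes rescue less convincing.

Choose the vector before ordering primers. Its plant marker must differ from your T-DNA's: SALK lines carry kanamycin resistance, SAIL usually Basta, and GABI-Kat sulfadiazine. Hygromycin or seed fluorescence usually works well. Check that it has a terminator and that its bacterial marker suits your Agrobacterium strain.

Today, get the sequences from TAIR and design primers from start to stop codon, with 20 to 25 matching bases plus your cloning ends (about 20 bases of overlap for Gibson). Keep the stop and skip tags for now, including any N-terminal one in the vector. A tag may keep a protein from replacing its sister even when the fusion rescues its own mutant, so you'd have to repeat any failure untagged. Also order genotyping primers and a pair for about 2 kb of promoter, which needs Col-0 genomic DNA. Your cDNA should come from roots or whole seedlings.

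Allow three weeks to amplify with a proofreading polymerase, clone and sequence, and one for Agrobacterium. If a gene won't amplify in the first week, order it synthesized. Meanwhile, confirm that your plants are homozygous mutants. Dip 6 to 10 per construct when they have plenty of unopened buds, using bacteria at about OD600 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Cover overnight and repeat a week later.

Select 15 to 20 T1 plants per construct, then score at least three independent T2 lines segregating 3:1. Grow them beside Col-0 and the mutant on vertical half-strength MS plates without selection, which distorts roots. At five to seven days, measure hairs in a fixed zone on about 15 roots per line, identifying carriers afterwards. Confirm expression by RT-qPCR before calling any sister a failure. Expect that result about four months after dipping.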